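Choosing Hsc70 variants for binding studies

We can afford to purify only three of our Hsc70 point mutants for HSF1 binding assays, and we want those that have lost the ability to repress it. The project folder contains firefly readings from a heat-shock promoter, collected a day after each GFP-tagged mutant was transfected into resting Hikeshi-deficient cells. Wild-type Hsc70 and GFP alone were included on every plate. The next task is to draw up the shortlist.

Rebuild the panel with a classical nuclear localization signal and measure it again before shortlisting anything. Without its carrier, even wild-type Hsc70 reaches HSF1 poorly and is likely to give more light than GFP alone. The existing numbers may therefore rank how well each mutant protects firefly luciferase in the cytoplasm.

1. Image every rebuilt fusion, because a mutant that is scarce in the nucleus will look defective regardless of its activity.
2. Confirm that nuclear wild-type Hsc70 lowers the signal with increasing dose. This establishes the repression that a mutant could lose.
3. Calculate R = reporter light ÷ constitutive light, using the identical luciferase in parallel wells for each mutant and dose. Mutations may also alter how Hsc70 handles the enzyme, and Renilla need not track that.
4. Compare R at similar nuclear expression, and shortlist the mutants that lower it least.
5. Verify by qPCR that those mutants also fail to lower HSPA1A and HSPH1, since transcripts do not depend on luciferase folding.

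Cytoplasmic protection remains a hypothesis. To check it, compare constitutive luciferase retention with and without untargeted Hsc70, dividing light after two hours in 25 μg/ml cycloheximide by untreated light.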